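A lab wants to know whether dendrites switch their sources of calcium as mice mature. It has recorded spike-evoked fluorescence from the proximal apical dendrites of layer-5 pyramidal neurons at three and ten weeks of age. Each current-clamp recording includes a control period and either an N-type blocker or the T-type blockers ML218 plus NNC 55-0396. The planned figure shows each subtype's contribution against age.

The usual estimate, 1 − drug/control, ignores spike changes. Write control calcium as C = T(V) + R(V), for target and remaining channels under waveform V. Complete selective block leaves D = R(V′), so

1 − D/C = T(V)/C + [R(V) − R(V′)]/C.

The last term could mimic maturation. The T-type pair shrinks spikes, probably making it positive. N-type block widens them through lost BK activation, making it negative. Reports vary, so image local voltage for each drug at both ages. If spikes widen early, preblock BK with 1 μM iberiotoxin and recalculate for that broadened spike. If they shrink, leave the share unresolved.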